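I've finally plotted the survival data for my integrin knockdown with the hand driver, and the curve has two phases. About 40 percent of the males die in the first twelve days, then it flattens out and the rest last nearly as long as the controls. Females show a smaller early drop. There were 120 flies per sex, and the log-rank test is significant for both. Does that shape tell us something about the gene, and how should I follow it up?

Possibly, but look at the wings first. Hand also drives in the wing hearts, which pump hemolymph through the wings. Knockdown can leave wings blistered or torn, which may trap those flies in the food while the rest live on.

Check your records too. Deaths clustered in a few vials suggest bad food or handling, while a surviving half could be balancer flies collected by mistake.

Repeat with both parental controls and a second RNAi, scoring wing damage by sex and noting stuck flies. If wings are damaged, clip both from every fly on eclosion day, controls included, and run winged groups alongside. Losing the early drop after clipping implicates the wings. Cross-check with tinC-GAL4, which spares them.

If wings are normal or the drop persists, suspect a developmental heart defect of variable severity, since integrins anchor heart cells and Hand is active from the embryo onward. Count pupal deaths, and examine hearts with phalloidin at days 2 and 20. Then test for a developmental origin with tub-GAL80ts, rearing at 18 °C and shifting adults to 29 °C.

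Either way, stronger knockdown in males could explain the sex difference, particularly with an X-linked transgene. Report day 12 survival and later survival separately, because one log-rank test obscures the two phases.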